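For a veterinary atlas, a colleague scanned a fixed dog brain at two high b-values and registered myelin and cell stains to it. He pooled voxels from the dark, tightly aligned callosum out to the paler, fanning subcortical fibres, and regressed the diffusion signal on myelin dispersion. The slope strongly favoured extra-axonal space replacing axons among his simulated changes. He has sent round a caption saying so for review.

The fanning fibres are also the paler ones, so this slope mixes dispersion with myelin density. Both reduce anisotropy, and density's slight pull on the spherical mean can decide the attribution. Hold the caption. Refit each shell's mean and anisotropy against both stains' centred area fractions and dispersions simultaneously, including an intercept, then rescore the adjusted myelin dispersion slope. If the mean shift disappears while anisotropy still falls, orientation dispersion is the better reading. That reversal is not established in dogs, so show both fits against their predictions.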